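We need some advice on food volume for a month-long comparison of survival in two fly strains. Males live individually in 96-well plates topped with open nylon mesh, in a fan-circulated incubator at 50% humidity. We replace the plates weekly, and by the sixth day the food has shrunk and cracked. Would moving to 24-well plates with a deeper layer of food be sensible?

Yes, go ahead. Larger wells disappoint when film seals in moisture, because condensed droplets then appear to be the main killer, and plates need replacing every 2–3 days. Your mesh lets vapour escape into moving air, and the cracked food shows that you are dealing with ordinary drying.

A larger, deeper portion will stay moist longer. Give both strains the same volume and keep the weekly schedule, provided the food is still soft on day seven. Check the edge wells in particular, since they usually dry first.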